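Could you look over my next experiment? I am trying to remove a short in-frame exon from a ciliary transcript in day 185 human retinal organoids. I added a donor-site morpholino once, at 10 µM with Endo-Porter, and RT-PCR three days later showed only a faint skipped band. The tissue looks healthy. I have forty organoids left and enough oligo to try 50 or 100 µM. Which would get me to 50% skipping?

Stay at 10 µM, because toxicity tends to climb from about 25 µM, and day three is too soon to judge. In mature organoids, skipping can build for weeks, reaching roughly a third of transcripts a month after one dose, or over half with weekly dosing. Divide your organoids between single and weekly doses, each with a matched control oligo, and harvest at weeks two and four. If skipping falls short, add weeks or doses before raising the concentration. The evidence for these expectations is limited, so let your harvests confirm the rise.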